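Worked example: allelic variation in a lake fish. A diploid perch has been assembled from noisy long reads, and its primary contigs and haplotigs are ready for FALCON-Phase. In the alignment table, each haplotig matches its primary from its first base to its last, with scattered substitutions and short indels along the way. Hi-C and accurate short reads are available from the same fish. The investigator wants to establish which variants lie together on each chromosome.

A hasty assessment would conclude that default phasing must cost this fish much of its heterozygous sequence. Such losses arise when structural differences leave haplotig ends unaligned, because FALCON-Phase retains only the aligned span. Placement must then be altered to preserve full lengths. Here, however, every haplotig aligns from end to end, so the aligned span already is the full length and nothing overhangs to be trimmed. The investigator should use standard placement, phase with Hi-C, perform the routine k-mer completeness check, and read the variants from unzip-style haplotigs aligned to the phased primaries.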